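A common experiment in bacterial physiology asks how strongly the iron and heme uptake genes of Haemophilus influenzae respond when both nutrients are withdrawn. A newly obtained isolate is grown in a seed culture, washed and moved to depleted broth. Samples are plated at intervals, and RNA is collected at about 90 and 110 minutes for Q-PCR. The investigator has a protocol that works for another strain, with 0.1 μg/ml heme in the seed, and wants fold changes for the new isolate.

The usual approach is to borrow the protocol and harvest before viable counts fall. Its flaw is that RNA can already be too erratic for Q-PCR when counts peak, even if only about a third of the cells are later lost. Heme reserves probably run short before plating reveals it. The correction therefore belongs in the seed culture.

1. Grow seeds for two hours at 37°C in brain heart infusion with 10 μg/ml NAD and several heme concentrations, including 0.1 and 2 μg/ml.
2. Wash once in phosphate-buffered saline with 0.1% gelatin. Inoculate about 2 × 10⁷ CFU/ml into broth with NAD and 150 μM deferoxamine, without added heme.
3. Count viable cells every 30 minutes, continuing to 150 minutes for a final sample at 110. Any reproducible decline puts the preceding samples in doubt, including the one at the peak.
4. Compare total RNA and target transcript yields among independent cultures at every sampling time, including the first.
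5. Confirm that hitA, tbp1 and hxuC rise severalfold or more during depletion and fall when iron and heme are restored, while ompP2 stays steady. Fold change is 2^(−ΔΔCt), where ΔCt is target Ct minus gyrA Ct, and ΔΔCt is depleted minus replete ΔCt.
6. Adopt the lowest seed concentration that gives sustained viability, reproducible RNA and clear regulation.

Sensitive strains need about 2 μg/ml, a starting value to retest in each strain and medium. Strains that keep growing and give reproducible transcripts need no increase. The size and onset of the RNA failure are not well established, so counts cannot replace step 4.

When comparing strains, use one seed concentration that all tolerate. Otherwise, an apparent strain difference may reflect how severely each was starved.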